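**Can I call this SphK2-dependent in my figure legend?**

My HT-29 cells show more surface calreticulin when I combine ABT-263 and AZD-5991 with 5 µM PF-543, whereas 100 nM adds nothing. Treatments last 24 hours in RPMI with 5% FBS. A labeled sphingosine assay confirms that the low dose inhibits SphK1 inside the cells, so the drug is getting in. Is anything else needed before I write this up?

**Accepted answer**

The standard move is to match the effective dose to the isoform inhibited at that dose, but this assumes that blocking an enzyme deprives cells of its product. Your FBS provides ready-made sphingosine-1-phosphate (S1P). The labeling assay measures new synthesis and misses that outside source, so leave the isoform out of your legend for now.

The experiment you need is 100 nM PF-543 in delipidated serum. Seed as normal, wash the next day, and dose in 5% delipidated FBS, with matching wells in ordinary FBS. Include a full titration and inhibitor-only controls. Try 0.25 µM ABT-263 with 0.125 µM AZD-5991 for 20–24 hours, checking that the response has room to rise in both media. Express each combination as a fold change over mimetics alone in the same serum.

Even a modest, repeatable increase at 100 nM would suggest that SphK1 inhibition suffices once serum lipids are depleted. If only micromolar doses work and SphK1 is still demonstrably inhibited, SphK2 or an off-target effect becomes more likely.

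S1P masking is plausible but has not been demonstrated directly. Measure S1P in your usual medium and restore that amount on albumin, which should suppress the low-dose response. Do any confirmatory knockouts in delipidated serum as well, since they could be masked the same way.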